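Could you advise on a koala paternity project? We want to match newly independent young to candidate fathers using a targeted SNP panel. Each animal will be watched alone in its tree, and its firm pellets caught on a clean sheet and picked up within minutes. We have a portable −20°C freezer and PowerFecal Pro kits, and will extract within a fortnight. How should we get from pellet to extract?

Mixing up animals is the usual fear, but watching each one over a clean sheet takes care of it.

Think instead about where the DNA sits. When a scarce target covers the outside of an object, the way you lift it off can decide the result, probably because rinsing gathers from the entire exterior while scraping takes patches along with unwanted interior.

Your target is a film of koala cells over chewed leaf. Freeze the pellets and shave them later, and you should expect around two thirds of loci to go uncalled. Pairs of animals would share far fewer usable markers, which could leave true fathers unassigned.

So wash the cells off before anything is frozen. Carry tubes wide enough for a pellet to tumble, each containing 800 µL of CD1. Add one fresh pellet, cap, and shake so that the whole surface is washed but nothing breaks. Soaking alone helps little. Take the pellet out, freeze the wash at once, and later put only that liquid into the kit's first step. The evidence is limited, but expect missingness near a sixth, close to that of tissue.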